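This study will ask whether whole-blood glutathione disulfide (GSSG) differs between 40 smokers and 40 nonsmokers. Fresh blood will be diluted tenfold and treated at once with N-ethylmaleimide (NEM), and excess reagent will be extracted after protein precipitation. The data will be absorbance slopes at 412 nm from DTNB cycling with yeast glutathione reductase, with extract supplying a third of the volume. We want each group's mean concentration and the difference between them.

Octanol will be the extraction solvent. In this assay format, the customary dichloromethane takes away about half the rate, which weakens an already small signal and can halve concentrations read against unextracted standards. Chloroform and ethyl acetate take away more, and octanol takes almost none. This ranking holds for neutralized standards, and the other solvents' cost in acidic blood extracts is unsettled. The octanol procedure itself agrees with HPLC in human blood.

Each 150 µL of blocked lysate will receive 5 µL of 60% trichloroacetic acid and be centrifuged. About 150 µL of supernatant will be shaken for two minutes with 750 µL of octanol and spun for 30 seconds, and the top layer will be discarded. After three such extractions, the aqueous phase will go into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base.

Standards and blanks will undergo every step. We will convert blank-subtracted slopes using that curve alone, correct for dilution, and report the group means and their difference with 95% confidence intervals.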